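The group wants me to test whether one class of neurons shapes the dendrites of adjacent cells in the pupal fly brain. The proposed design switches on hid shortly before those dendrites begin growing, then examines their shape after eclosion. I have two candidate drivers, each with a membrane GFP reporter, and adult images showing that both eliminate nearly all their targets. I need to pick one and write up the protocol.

The ablation was verified in adults, but the dendrites grow in pupae. Dying and being cleared can take days, leaving perhaps half the membrane signal two days after onset. That estimate has narrow support, but drivers that finish alike may leave very different contact cues during growth.

I will image both drivers at the beginning, middle and end of growth, adding one that starts at least 36 hours beforehand. With R as mean GFP over mean neuropil counterstain in matched regions, loss is 1 − mean R(ablated) / mean R(stage-matched controls). I will pick the greatest loss within that window that preserves the tissue.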